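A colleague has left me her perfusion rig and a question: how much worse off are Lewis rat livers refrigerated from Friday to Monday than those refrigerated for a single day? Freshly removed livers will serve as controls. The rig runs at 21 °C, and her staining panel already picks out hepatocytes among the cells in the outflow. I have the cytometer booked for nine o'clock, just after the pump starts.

I should move that booking to noon. Weekend livers may release few intact hepatocytes until they have been perfused for a while, so an opening sample could read severalfold below the one-day livers despite greater damage. I will run off 100 ml, loop roughly 400 ml for three hours, and take the mixed pool before adding fresh fluid. Each group gets graded on the hepatocyte percentage among intact nucleated cells in that pool. Support for this is preliminary, so I will see whether higher percentages go with lower oxygen uptake.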